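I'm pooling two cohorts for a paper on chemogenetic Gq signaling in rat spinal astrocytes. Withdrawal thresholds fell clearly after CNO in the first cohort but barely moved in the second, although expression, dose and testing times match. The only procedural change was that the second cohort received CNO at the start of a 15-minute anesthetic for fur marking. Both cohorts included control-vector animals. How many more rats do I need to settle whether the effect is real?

Hold off on pooling, because your cohorts probably received biologically different treatments. Nociceptive synapses appear to strengthen when early astrocyte activation coincides with touch and movement, and to weaken when that input is absent. Anesthesia at dosing can thus eliminate hypersensitivity even in rats that are wide awake when tested. Averaging the cohorts would dilute the effect, and adding anesthetized rats would dilute it further.

Move fur marking to an earlier day. Then run four concurrent groups, crossing DREADD or control vector with awake or anesthetized dosing, and give all of them CNO. Habituate the animals, release the awake ones immediately after injection, and monitor movement for 15 minutes or more. Avoid touching the anesthetized ones.

Collect thresholds near 1.5, 4.5, 24 and 48 hours. For each condition, compute mean DREADD change from baseline minus mean control change. Use your existing variability to size the groups for comparing those differences.

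A drop confined to awake dosing would explain the discrepancy. It would not prove that sensory input is responsible, since that interpretation depends largely on synaptic recordings.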